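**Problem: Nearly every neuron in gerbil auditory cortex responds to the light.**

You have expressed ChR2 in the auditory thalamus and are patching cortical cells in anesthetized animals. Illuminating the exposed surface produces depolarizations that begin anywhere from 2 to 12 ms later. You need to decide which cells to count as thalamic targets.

**Remedy:** Cover the exposed cortex with 1 mM tetrodotoxin (TTX) alone. When injected current no longer triggers spikes, retest with strong light, about 20 mW. Direct responses remain and indirect ones disappear. Avoid borrowing the slice cocktail, because micromolar TTX may spare deep relays and 4-aminopyridine is a convulsant that brightly lit terminals should not need.

Use about 15 tested cells to set a cutoff on pre-drug onset, expecting roughly 5 ms. Unless the groups overlap substantially, sort later cells by onset under the same light. Support comes from mice, so first verify that a known direct gerbil input persists.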